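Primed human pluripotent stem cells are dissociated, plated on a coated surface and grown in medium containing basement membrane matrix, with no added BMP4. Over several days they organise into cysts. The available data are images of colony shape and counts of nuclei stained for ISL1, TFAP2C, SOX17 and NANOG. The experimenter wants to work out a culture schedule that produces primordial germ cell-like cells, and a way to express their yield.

Apply the 4% Geltrex overlay about 2 hours after seeding. The rest of the schedule follows from how the counted cells originate.

First, with no BMP4 supplied, induction must come from within the culture. ISL1-positive amnion-like cells appear by about 24 hours and induce germ cell fate in their neighbours. Productive colonies must therefore contain mixed lineages.

Second, that mixing depends on when matrix arrives. Expect roughly two thirds of colonies to be mixed with a 2-hour overlay. Waiting for the customary 24-hour feed gives epiblast-like or amniotic cysts without germ cell-like cells.

Third, dissociated cells need ROCK inhibition through their first day. Since the overlay falls inside that period, it must contain 10 µM Y-27632. Withdraw the inhibitor at 24 hours from seeding, and keep replacing the overlay daily.

Finally, shape only suggests identity, so yield equals TFAP2C/SOX17/NANOG triple-positive cells divided by all cells, typically a few percent on day 3. This reasoning does not establish an exact optimum. For an unfamiliar line, compare yields from overlays at 2, 12 and 24 hours.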